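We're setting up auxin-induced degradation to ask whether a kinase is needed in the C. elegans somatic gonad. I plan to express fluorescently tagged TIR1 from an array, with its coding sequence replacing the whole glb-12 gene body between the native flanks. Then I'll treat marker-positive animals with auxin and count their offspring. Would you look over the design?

Normal broods could persuade you that the kinase is dispensable when the gonad simply lacks TIR1. Those flanks need the native glb-12 introns, which perhaps supply enhancers, to express there.

Amplify intron 1, introns 2 plus 3, and intron 4. Add each product at 2 ng/µL to your linear TIR1 PCR product at 25 ng/µL. Compare with a fragment-free mix of equal total DNA, viewing about ten animals in each of three lines per mix. Reserve the auxin experiment for lines with fluorescent TIR1 in the somatic gonad.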